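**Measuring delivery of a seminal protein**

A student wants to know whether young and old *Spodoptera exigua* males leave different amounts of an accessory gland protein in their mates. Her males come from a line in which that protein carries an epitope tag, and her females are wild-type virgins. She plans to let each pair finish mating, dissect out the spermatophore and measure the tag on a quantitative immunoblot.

Let the matings finish and dissect the females, as planned.

Dissection causes trouble when the aim is to decide which sex supplied a protein, or whether its processing needs the female, because her secretions may survive rinsing. For those questions, one removes the female five minutes into copulation and lets the *S. exigua* male complete the spermatophore outside her. Here, only the male carries the tag, so she cannot be a source of tagged protein. The quantity of interest is also what she receives in a full mating, which an external specimen might not reproduce.

The procedure is as follows.

1. Pair virgin males of each age with females of a single age during the dark period. Run both groups on the same nights.
2. Watch the pairs, and record when each couples and parts.
3. Dissect each female as soon as she is released. Seminal proteins can be cut within about an hour inside her and largely disappear over several hours, so unequal delays could pass for an effect of age. This timing deserves the most care.
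4. Lift out the spermatophore whole, setting aside any torn during dissection. Snap-freeze it and extract it in a fixed volume with protease inhibitors.
5. Load the same fraction of each extract, with both ages on every gel. Include a dilution series to confirm that the signal is linear, and a spermatophore from an untagged male to check the antibody.
6. Sum the specific tagged bands and compare the signal per spermatophore between ages, treating each male as one replicate.

An extract of virgin accessory glands from the tagged line shows the size of the protein before transfer. Smaller bands in the spermatophore need not reflect any action by the female. Cleavage also occurs in spermatophores completed outside her, which implicates the male's own proteases.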